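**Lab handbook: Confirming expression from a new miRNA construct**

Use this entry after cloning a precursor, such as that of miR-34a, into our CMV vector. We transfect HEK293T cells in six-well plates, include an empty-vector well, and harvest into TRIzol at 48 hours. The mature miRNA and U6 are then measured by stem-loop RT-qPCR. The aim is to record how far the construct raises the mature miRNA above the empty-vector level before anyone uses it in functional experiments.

Total RNA from transfected cells contains plasmid, and a stem-loop assay can read precursor-encoding DNA as mature miRNA, even with a probe.

1. **Digest every sample.** Mix 5 µg RNA, 4 units RNase-free DNase I, 2 µL 10× buffer, 40 units RNase inhibitor and water to 20 µL. Hold at 37°C for one hour. Extraction alone leaves DNA behind.
2. **Prepare a matched mock without DNase.** A no-RT well cannot replace it, because most of the false signal needs reverse transcription.
3. **Add EDTA to 5 mM, heat for 10 minutes at 75°C, and put on ice.** Heat stops the enzyme, while EDTA protects the RNA.
4. **Remeasure, dilute to 2 ng/µL, and use 5 µL per 15 µL reverse transcription.** Inputs above about 20 ng can depress values relative to U6.
5. **Calculate inflation as 2^(ΔCt treated − ΔCt mock),** where ΔCt is target minus U6. A result near one means DNA contributes little.
6. **Run pure plasmid with and without digestion.** This shows whether the assay is susceptible and the enzyme worked.

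Record overexpression from the treated samples.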